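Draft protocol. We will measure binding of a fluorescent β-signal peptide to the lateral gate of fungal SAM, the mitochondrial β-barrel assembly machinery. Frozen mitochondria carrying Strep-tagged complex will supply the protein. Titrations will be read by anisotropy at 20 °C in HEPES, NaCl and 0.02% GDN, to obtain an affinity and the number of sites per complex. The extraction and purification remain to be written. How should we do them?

Comments. The site you want to titrate is an exposed protein-binding surface. When a membrane is dissolved, such surfaces can be taken up by other copies of the same complex, so a pure sample need not have vacant sites.

In ordinary detergent buffers, SAM forms inverted dimers through barrel edge strands, in the region where your peptide binds. I would suspect competition, giving too few sites or too weak an apparent affinity, although that effect needs checking.

Arginine supplied from extraction through elution favours single SAM complexes, probably by damping nonspecific contacts. It can then be left behind, so it need not enter your assay. Work cold, and check the pH after adding it.

1. Suspend membranes at 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors. Add 2% LMNG last and mix for 1.5 hours.
2. Clarify, bind to Strep-Tactin, and wash in the same Tris and salt with 1 mM EDTA, 200 mM arginine and 0.02% GDN.
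3. Elute in wash buffer plus 2.5 mM desthiobiotin.
4. Gel filter into your assay buffer, without arginine.
5. Compare with an untreated preparation by blue-native PAGE and a trial titration, and take your final measurements from mostly monomeric material.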